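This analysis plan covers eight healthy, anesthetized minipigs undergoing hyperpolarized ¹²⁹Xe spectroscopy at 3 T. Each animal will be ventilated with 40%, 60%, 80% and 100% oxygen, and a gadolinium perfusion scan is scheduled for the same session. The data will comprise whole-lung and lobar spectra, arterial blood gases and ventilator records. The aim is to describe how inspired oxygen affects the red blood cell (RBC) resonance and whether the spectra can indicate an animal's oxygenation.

The usual first choice would be to relate shift to hemoglobin saturation, as in humans, and expect a plateau. Saturation will be near 100% throughout, yet the pig RBC shift appears to keep changing, and it decreases with oxygenation, opposite to the human response. Our primary predictor will therefore be measured arterial oxygen pressure (PaO₂).

1. We will plan around shift ≈ 208.8 − 0.01 × (PaO₂ − 180) ppm for about 180 to 390 mmHg. Across that span, we expect a fall of about 2 ppm, roughly 10 Hz of broadening and an RBC-to-membrane ratio about a fifth higher.
2. Oxygen levels will be randomized and held for 20 minutes each, with PaO₂ sampled immediately before scanning. Inflation will be fixed. Gadolinium will follow the last spectrum because it could confound shifts.
3. Time-domain fits will use Lorentzian gas and RBC components and a Voigt membrane component. Our averaged spectrum will supply starting values and guide the bounds, since human limits can exclude the pig peak.
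4. We will tabulate gas-referenced shifts and the RBC-membrane separation. The membrane should stay near 197 ppm, moving only about 0.1 ppm. Equal movement of both peaks will be flagged as a probable reference effect.
5. The primary analysis will regress RBC shift on PaO₂, accounting for repeated measurements within animals. The intermediate levels will let us compare a straight line with shift = a − b × ln(PaO₂).
6. A model predicting PaO₂ will start with shift alone. Linewidth and its interaction with shift will be retained only if they reduce error in held-out animals.
7. Regional comparisons will pair matching lobes, since shift and linewidth vary across the lung.

The planning values are provisional, and step 5 will test the slope in our animals. Lobar oxygen maps will be labeled unvalidated, and the calibration will apply only to healthy pigs.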